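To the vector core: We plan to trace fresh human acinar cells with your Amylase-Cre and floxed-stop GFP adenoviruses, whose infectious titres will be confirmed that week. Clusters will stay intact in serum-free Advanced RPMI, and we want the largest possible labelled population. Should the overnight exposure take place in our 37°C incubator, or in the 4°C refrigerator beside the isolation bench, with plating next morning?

Reply: Weak stocks are what most users fear, but fresh titres take care of that. I would think instead about what your material does overnight. A biological preparation keeps its machinery running through a long loading step, and can finish in a different state from the one you meant to study. When unphosphorylated troponin is soaked into permeabilised heart muscle overnight, for example, it can end up carrying unexpected phosphate, probably added by enzymes left in the tissue.

Your cells' own machinery turns them duct-like at 37°C. The amylase promoter would be shutting down just as you delivered the Cre gene that depends on it, leaving many acinar cells unmarked. Cold doesn't prevent the muscle problem, but it happens to preserve acinar identity, and adenoviral transduction still works.

Use the refrigerator, starting on the day of isolation, with each virus at a multiplicity of 100. Allow the whole night, since three cold hours are unreliable. Next morning, wash away unbound virus and plate at 37°C in medium with 5% fetal bovine serum. The cells will look negative at first because they make almost no reporter in the cold. Score them after five warm days, expecting nearly 30% to be green, which is more than the incubator route gives.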